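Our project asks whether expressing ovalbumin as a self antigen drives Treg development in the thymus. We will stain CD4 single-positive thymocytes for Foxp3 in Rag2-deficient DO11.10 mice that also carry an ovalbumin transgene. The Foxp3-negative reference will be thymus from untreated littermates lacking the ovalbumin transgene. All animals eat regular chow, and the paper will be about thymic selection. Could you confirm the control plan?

Your reference is sound. Trouble arises when these mice are assumed to lack Tregs in the intestine, where untreated chow-fed animals can exceed wild-type Foxp3+ percentages. That finding varies between labs and calls for a colony check before gut work. Your measurement and claim both concern the thymus, where untreated Rag2-deficient DO11.10 mice lack Foxp3+ cells.

Stain both groups together, gate live CD4 single-positive thymocytes carrying the transgenic receptor, and compare their Foxp3+ percentages. Go ahead with the littermate thymus as your negative reference.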